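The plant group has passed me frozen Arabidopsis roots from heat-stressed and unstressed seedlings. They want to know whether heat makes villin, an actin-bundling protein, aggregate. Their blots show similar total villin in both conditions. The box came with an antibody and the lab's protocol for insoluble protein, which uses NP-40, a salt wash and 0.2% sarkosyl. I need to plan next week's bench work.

Ordinarily I would run that protocol and read the pellet band as aggregate. But such washes can leave actin filaments behind, probably with working villin attached. If heat reduces that large pool, the band could shrink while aggregates accumulate.

So my first job is to find conditions that leave no detectable actin yet retain a known aggregate. On spare roots, kept cold, I'll try two 0.5% Triton extractions, two washes in 1.6 M sucrose with Triton, a 16-hour DNase digestion in 1 M NaCl with magnesium and calcium, a salt wash and two 0.5% sarkosyl washes. After lysis, each spin gets 45 minutes at 130,000 × g. Lingering actin means stronger washes, and a vanished aggregate means gentler ones.

I'll dissolve that pellet in 8 M urea with 1% SDS and judge aggregation from it, scoring faint bands blind. I don't know that the problem occurs in plants, so total and mild fractions will run alongside. Opposite changes in the two pellets would suggest redistribution, without proving it.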